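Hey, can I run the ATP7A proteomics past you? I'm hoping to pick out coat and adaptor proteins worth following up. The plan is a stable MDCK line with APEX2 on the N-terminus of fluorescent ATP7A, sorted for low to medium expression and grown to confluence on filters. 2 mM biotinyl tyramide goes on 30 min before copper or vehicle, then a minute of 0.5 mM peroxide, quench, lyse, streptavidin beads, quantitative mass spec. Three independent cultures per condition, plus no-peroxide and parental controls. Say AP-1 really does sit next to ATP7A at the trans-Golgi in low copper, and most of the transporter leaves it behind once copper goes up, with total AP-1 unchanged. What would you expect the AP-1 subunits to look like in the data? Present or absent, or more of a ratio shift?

The N-terminus of ATP7A faces the cytosol, so APEX2 is on the same side of the membrane as AP-1. During the one-minute pulse it labels proteins within roughly tens of nanometres, and labelling depends on how much of the transporter has AP-1 nearby. In low copper, that should give clear enrichment over your no-peroxide and parental controls.

After copper, that signal should fall, but it is unlikely to vanish. Some ATP7A stays at the trans-Golgi or cycles through it, AP-1 also sits on endosomes, and its cytosolic pool picks up bystander labelling. Mass spec is sensitive enough to see that remainder. With total AP-1 unchanged, a drop relative to ATP7A's own signal reflects reduced proximity.

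So expect a ratio shift, with AP-1 detected in both conditions and lower after copper, perhaps roughly two- to severalfold. The large γ and β1 subunits should give the best measurements, with µ1 moving the same way and the small σ1 possibly patchy. Pick your candidates by the copper-to-vehicle ratio across the three cultures.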